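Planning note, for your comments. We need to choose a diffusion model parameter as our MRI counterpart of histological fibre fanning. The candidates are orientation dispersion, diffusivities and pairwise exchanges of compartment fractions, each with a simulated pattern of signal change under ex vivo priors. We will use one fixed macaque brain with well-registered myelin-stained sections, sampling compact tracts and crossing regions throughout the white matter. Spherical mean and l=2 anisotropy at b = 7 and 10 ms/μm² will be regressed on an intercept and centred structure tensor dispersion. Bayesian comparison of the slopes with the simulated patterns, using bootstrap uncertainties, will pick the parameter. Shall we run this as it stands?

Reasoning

I would start with what lets this comparison recognise orientation dispersion. Spreading otherwise identical fibres lowers the l=2 anisotropy and leaves the spherical mean unchanged. Changes in diffusivity or compartment fraction generally move both. Dispersion therefore wins chiefly when the spherical mean slopes are close to zero.

Fixation alters diffusivities, but your ex vivo priors and high b values allow for that. Registration is good, and although sections miss fanning out of their plane, I would expect that mainly to weaken the slopes. Using one brain limits generality without obviously favouring any candidate.

The sampling worries me more. Your simulations change one parameter at a time, whereas the regression collects everything that varies with histological dispersion across the white matter. Compact tracts such as the corpus callosum will supply the low values and crossing regions the high ones, and these tissues are also likely to differ in axon packing, calibre and myelination. At these b values, the spherical mean is sensitive to the restricted water fraction, so it could acquire a real slope that fanning did not cause. Pure dispersion cannot explain that slope, while a fraction exchange can lower the mean and anisotropy together. The intercept and centring do not remove this confounding, and tight bootstrap uncertainties would make the wrong choice look decisive.

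So I would not run it unchanged. I think there is a substantial risk of selecting a fraction exchange even though orientation dispersion tracks fanning properly, although I cannot tell how strong the covariation is in this brain. Estimate the slopes within tracts, using separate regional intercepts and leaving out frank crossings, and include myelin stain density as a covariate. I would expect orientation dispersion to be the better supported counterpart in that comparison.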